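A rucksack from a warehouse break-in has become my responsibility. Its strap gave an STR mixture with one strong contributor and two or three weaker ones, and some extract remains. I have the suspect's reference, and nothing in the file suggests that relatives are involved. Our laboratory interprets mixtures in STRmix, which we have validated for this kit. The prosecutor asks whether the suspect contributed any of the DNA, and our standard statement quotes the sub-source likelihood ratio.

A real donor is the same component of a mixture at every locus, even when I cannot tell which component that is. An LR for contributing at all should therefore hold him in one position across the profile, and only then allow for the different positions. For N unrelated unknowns, that gives (1/N) × Σᵢ Πₗ LR(i,l), where i is the position and l the locus.

In MaSTR, this quantity is the Overall LR, which has been labelled "sub-sub-source". Its "sub-source" figure is the Simple LR, which does not track position and can put non-contributors above 1 when one person too many is assumed.

My case is in STRmix, however. Its sub-source LR already accounts for contributor order using whole-profile results. I have no reason to substitute the sub-sub-source figure, which concerns one particular position. I can follow our ordinary routine.

1. I will record the software version and state the propositions, comparing the suspect plus unknown people with unknown people alone.
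2. I will confirm that our validation with known mixtures covers this complexity and amount of DNA.
3. I will run both three and four contributors, since either is plausible. Too low a count can falsely exclude a weak donor, and a steady result for the major does not settle the number.
4. I will review the diagnostics and compare simulated non-contributors under each model. No more than about one in a thousand should reach an LR of 1,000.
5. I will repeat the runs and look into any disagreement beyond roughly tenfold.
6. If he aligns with a trace component, I will reamplify the remaining extract, because dropout can shift an LR by many orders of magnitude.

Then I will quote the sub-source LR in our standard statement and tell the prosecutor if the conclusion depends on the number of contributors.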